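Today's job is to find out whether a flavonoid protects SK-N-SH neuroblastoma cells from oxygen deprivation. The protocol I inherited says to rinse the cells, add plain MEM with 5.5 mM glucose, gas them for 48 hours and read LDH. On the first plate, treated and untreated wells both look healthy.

Plain MEM may be protecting everything. Without serum, these cells probably spend so little ATP on making protein that glycolysis suffices, leaving my flavonoid nothing to rescue. I'll keep 10% fetal calf serum throughout, including in the deoxygenated medium, and subtract its LDH using cell-free blanks. Slowing translation should protect, so cycloheximide at 5 µg/mL is my positive control. Only one line supports this, and some non-neuronal tumour lines die more with less serum. I'll therefore first try mine with and without it for 24, 48 and 72 hours, beside normoxic plates.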